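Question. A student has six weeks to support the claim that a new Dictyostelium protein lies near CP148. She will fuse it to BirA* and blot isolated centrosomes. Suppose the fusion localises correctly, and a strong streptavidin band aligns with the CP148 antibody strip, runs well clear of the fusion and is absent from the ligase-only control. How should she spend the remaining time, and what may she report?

Model answer. The method reports closeness through a further event, the attachment of a label. Any such method can miss real cases in which that event fails. Dictyostelium γ-tubulin, for instance, accepts so little biotin that it can seem absent from its own neighbourhood, and has to be tested as the bait.

That error arises when a faint or missing band is interpreted. Her claim rests on a strong, specific one, which shows that both requirements were met, and such labelling in one direction is enough to support proximity.

She needs no reciprocal strain. She should repeat the blot on independent preparations with the same controls and, if it holds, report that CP148 lies near the bait, without asserting direct binding.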